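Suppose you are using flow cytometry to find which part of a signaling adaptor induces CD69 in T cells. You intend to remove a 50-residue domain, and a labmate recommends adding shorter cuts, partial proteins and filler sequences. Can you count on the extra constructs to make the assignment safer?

Yes, though they may leave it open. Alone, a big deletion can silence an intact neighbor in an expressed, otherwise functioning protein. This is documented for one E1A activity, using reporters in one cell line. Take the same precautions in cytometry.

1. Delete consecutive stretches of 10 to 25 residues through the domain and both flanks, to locate sensitive segments.
2. Assay tagged fragments missing the domain, because normal, specific induction makes it nonessential.
3. Refill inactivating small gaps with equally long unrelated sequence, checking each activity, because rescue suggests spacing.

Read all three together before naming a domain or partner.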